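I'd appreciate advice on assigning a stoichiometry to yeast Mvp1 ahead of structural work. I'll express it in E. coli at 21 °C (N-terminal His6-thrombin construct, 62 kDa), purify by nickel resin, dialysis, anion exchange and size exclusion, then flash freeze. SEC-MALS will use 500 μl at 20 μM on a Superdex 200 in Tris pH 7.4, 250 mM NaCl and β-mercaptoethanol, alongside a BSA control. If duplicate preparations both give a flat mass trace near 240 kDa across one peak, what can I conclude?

I start by asking what SEC-MALS assumes. It works most simply on soluble proteins like BSA, which have a refractive index increment near 0.185 ml/g, carry little sugar, lipid or detergent, and stay intact on the column. Mvp1 binds membranes peripherally, but after bacterial expression and three detergent-free columns it should be essentially plain protein. Its elongated BAR domain and flexible N-terminus would distort a mass inferred from elution volume, but not one from light scattering.

Since BAR proteins usually form dimers, I wonder whether the preparation could create something larger. His tags can associate through leached nickel, and freezing can cause aggregation. To mislead me, though, either would have to convert nearly all the dimers into one discrete species of twice the mass, in both preparations. Dialysis, anion exchange and size exclusion should leave little nickel, while 250 mM salt and reductant discourage nonspecific sticking and disulfides. Freezing damage would more likely give shoulders or void material. I therefore think a preparation artefact is unlikely, and thrombin cleavage is an optional confirmation.

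Could 240 kDa instead be an average over exchanging species? The load is about 1.2 mg/ml, or 0.6 mg, enough to measure mass well into the flanks of the peak. Concentration changes severalfold across that region, so a substantially dissociating mixture should show a falling mass towards the dilute tail. A flat trace argues against that.

Dividing 240 by 62 gives 3.9, within about 3% of the 248 kDa expected for four subunits and far from a dimer at 124 or a trimer at 186 kDa. Provided BSA reads near 66 kDa, I would conclude that purified Mvp1 is a homogeneous tetramer in this buffer at micromolar concentrations, and plan the structural work accordingly. A dimer of BAR dimers is the likeliest arrangement, although mass alone does not establish that architecture or the state on membranes or in yeast.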